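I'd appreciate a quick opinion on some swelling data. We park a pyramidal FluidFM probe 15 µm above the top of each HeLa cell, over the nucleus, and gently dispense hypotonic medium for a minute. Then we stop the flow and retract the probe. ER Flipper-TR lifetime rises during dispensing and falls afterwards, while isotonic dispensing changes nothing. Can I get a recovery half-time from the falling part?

Yes, measure it in the normal way. Pyramids can cause a further lifetime rise when pulled out of a deeply indented nucleus, probably by stressing its membranes again. Yours stays 15 µm clear of the cell, so retraction pulls on nothing.

Set time zero where the flow stops. For each cell, fit lifetime = plateau + A × exp(−t/T), check the residuals, and report T × ln 2 as the half-time. Describe it as recovery from the osmotic pulse, which includes the time the dispensed medium takes to disperse.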